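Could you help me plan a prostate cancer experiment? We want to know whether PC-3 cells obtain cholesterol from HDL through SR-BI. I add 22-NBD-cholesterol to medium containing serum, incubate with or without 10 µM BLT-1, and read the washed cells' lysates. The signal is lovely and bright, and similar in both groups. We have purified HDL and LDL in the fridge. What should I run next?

Your probe barely associates with lipoproteins, so that brightness may say little about HDL delivery. It can also mask SR-BI: in micelle-fed Caco-2 cells, BLT-1 leaves NBD untouched yet lowers 21-methylpyrenyl-cholesterol uptake by upwards of 60%. Switch to the pyrene probe before adding replicates.

Start by comparing both probes in serum, recombinant albumin and carrier-free medium. If albumin mimics serum, suspect nonspecific entry. Don't pick the brightest condition, because even pyrene enters nonspecifically without a carrier.

Next, label your HDL and LDL with the pyrene probe and pilot BLT-1. Wash with 2 mM taurocholate, lyse in 0.5% SDS and measure at 330/400 nm against standards in lysate. HDL delivery should roughly halve while LDL delivery is spared. Size the full experiment from the HDL effect and variance.

These expectations rest on little evidence, and other groups get mixed results, so verify them yourself. If you keep NBD as a passive reference, first test ezetimibe and SR-BI or NPC1L1 knockdown. Its uptake can be reduced in SR-BI-deficient mouse macrophages and in Caco-2 cells given 50–100 µM ezetimibe.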